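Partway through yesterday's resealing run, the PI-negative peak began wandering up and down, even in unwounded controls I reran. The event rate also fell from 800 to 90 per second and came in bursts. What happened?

You most likely had a partial clog, probably from clumps and DNA released by wounded cells. That gives a low, bursty event rate and unstable flow through the laser, which shifts the signal even in controls. Air in the flow cell or sheath filter is next, especially if the tank ran low, followed by a cracked tube or poor seal on a pressurized instrument.

Check the tanks, bleed the filter and prime twice. Run 10% bleach for five to ten minutes, then water for the same, followed by beads in a fresh tube. A steady rate and tight peaks mean it's fixed. If the trouble returns only with cells, the samples are clumping. If beads still wander, ask the facility to check the probe, seal and pressure.

Next time, keep cells near 1 million per mL, pass them through 35 to 40 µm mesh just before acquisition, and run water between wounded samples. Adding 2 to 5 mM EDTA helps too, but only after the repair period, since resealing needs calcium.

For yesterday's data, plot PI against time and keep only what was acquired before the instability, provided its controls were too. Repeat the rest, and leave that plot open during acquisition to catch the next clog early.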